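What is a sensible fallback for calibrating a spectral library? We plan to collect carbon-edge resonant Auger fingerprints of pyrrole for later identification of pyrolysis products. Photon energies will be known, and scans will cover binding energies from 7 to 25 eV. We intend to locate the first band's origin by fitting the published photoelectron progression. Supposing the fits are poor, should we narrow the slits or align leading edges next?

Both options still depend on a template taken from a different process. When the process changes the mixture of components in a signal, an old template can settle on the wrong component, however clean the data.

Your published progression describes direct ionisation. Resonant decay follows nuclear motion in the core-excited molecule, which redistributes intensity and can bring in additional modes. The leading edge changes too, and narrower slits cannot restore intensity to a weak origin. A fit that settles on a vibrationally excited peak would leave your library's kinetic energies too high, by differing amounts in different entries.

Try another band. The best reference is the one whose envelope is least disturbed on resonance, even if it looks less impressive in the direct spectrum. Calibrate a non-resonant spectrum, then superimpose the isolated one-hole bands at equal resolution for each photon energy. Select a stable, measurable peak, read its binding energy from the direct spectrum, and add (hν − BE_ref) − KE_ref to the kinetic energies. If every band changes, use a calibrant gas with identical analyser settings.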